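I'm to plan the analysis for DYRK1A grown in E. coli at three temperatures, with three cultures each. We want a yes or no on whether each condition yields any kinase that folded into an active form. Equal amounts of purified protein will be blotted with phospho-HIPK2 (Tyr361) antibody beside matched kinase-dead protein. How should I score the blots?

Yield may vary with temperature, but loading equal amounts of purified protein takes care of that.

I notice that a nominally site-specific antibody is paired with a control lacking all autophosphorylation. That causes trouble when the conclusion names a residue, because binding elsewhere gives the same pattern. This antibody does detect bacterial DYRK1A-Y321F, probably through other phosphotyrosines, so some of my signal may well lie outside Tyr321.

But we're asking only whether active kinase formed. Whichever tyrosine the protein phosphorylated, it had to fold and work to do so, and the answer stays yes.

I'll run the plan as written. A culture scores positive when it gives a clear band that its kinase-dead match lacks. For each temperature, I'll name the antibody and report how many of the three cultures show tyrosine autophosphorylation.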